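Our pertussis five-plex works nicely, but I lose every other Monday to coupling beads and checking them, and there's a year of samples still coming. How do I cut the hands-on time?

Couple one large lot per antigen, qualify it once and freeze it at −80°C in single-use aliquots straight after coupling. Coupled beads generally tolerate one thaw, whereas weeks at 4°C can push signals up or down for less stable proteins. I'd move to quarterly batches, then stretch to six months if your controls hold.

- Size the batch from your plate count. At 2,500 beads per region per well, allow 300,000 per plate including overage, so 12.5 million covers about 40 plates before coupling losses.
- Keep your current chemistry and antigen-to-bead ratio, follow the manufacturer's scale-up volumes, and process all five in parallel.
- Freeze each region separately in low-binding aliquots, dark, in PBS with 0.1% BSA, 0.02% Tween 20 and 0.05% azide. No glycerol is needed. Thaw and mix them on the day, so one failing antigen doesn't cost you all five. Don't refreeze.
- Check that your five antigens tolerate freezing before scaling up. Freeze part of your next batch for 24 hours and compare it with refrigerated beads on a triplicate serum dilution series. Look for overlapping curves and CVs between conditions below about 10%.
- Bridge each new lot against the old with about 20 sera spanning the range.
- Replace the fortnightly checks with high and low controls on routine plates. Chart raw MFI as well as concentration, because the standard curve can hide drifting beads, and investigate a sustained rise or drop of about 20%.

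If one antigen freezes poorly or drifts early, recouple only that region in smaller batches. Alternatively, if results can wait, freeze the sera and test them in two or three campaigns with fresh beads.

Before scaling up, reserve a year's supply of each antigen from a single lot and aliquot enough control serum to match.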